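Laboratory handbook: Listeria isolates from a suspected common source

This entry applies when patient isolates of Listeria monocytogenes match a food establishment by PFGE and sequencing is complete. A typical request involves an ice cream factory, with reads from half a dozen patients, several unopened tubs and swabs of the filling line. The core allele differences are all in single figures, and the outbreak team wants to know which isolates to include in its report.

1. **Decide by clade on a rooted neighbor-joining tree.** Provisionally include isolates in the clade containing factory isolates and epidemiologically linked patients. A lineage can occupy unconnected factories, so an unrelated isolate may be closer to some members than they are to one another. The seven-allele cutoff would admit it. UPGMA may too, because it assumes equal evolutionary rates, whereas neighbor joining does not. Prepare the tree's inputs as in steps 2 and 3.

2. **Sample the source widely and add controls.** Many product and swab isolates are needed to reveal which variants are shared. Include known unrelated PFGE matches to test the boundary. For the root, use an outgroup such as the same sequence type with another pattern.

3. **Use summary calls, ignoring missing loci pairwise.** These combine assembly-based and assembly-free results. Assembly-based calls alone are acceptable. Assembly-free core calls alone can misplace an isolate even under neighbor joining, possibly because informative loci go uncalled.

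4. **Present distances alongside the tree.** They describe diversity but cannot settle membership. Do not substitute single linkage, which joins by raw distance, or a minimum spanning tree, which can remain ambiguous even with whole-genome data.

5. **Always confirm with whole-genome MLST, SNPs or both.** Very few core loci may mark the boundary. For SNPs, map to a closely related, preferably closed genome and filter dense variants (three or more within 1,000 bases), which may reflect recombination or mapping errors. Build a bootstrapped maximum likelihood tree, then recheck counts with the outgroup removed. Read this tree by clade as well, because SNP distances can also overlap.

6. **Test the result.** This procedure rests on limited evidence, so confirm that unrelated controls fall outside. List the variants distinguishing each excluded isolate from all members. Where methods disagree, inspect reads, because indels, intergenic changes and tandem repeats are scored differently.

7. **Agree on final membership with the outbreak team.** Exposure and traceback evidence are needed to connect shared ancestry to a particular food.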